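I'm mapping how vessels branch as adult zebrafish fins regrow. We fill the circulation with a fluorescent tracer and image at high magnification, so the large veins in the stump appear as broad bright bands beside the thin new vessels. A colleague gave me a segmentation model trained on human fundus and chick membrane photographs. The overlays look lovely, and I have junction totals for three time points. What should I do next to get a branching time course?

Start with those stump veins. An unfamiliar thick vessel can be traced as a lattice, with single forks counted several times. In skinfold fluorescence, counts can run up to about tenfold high despite attractive overlays and accurate lengths. Whether fins suffer likewise needs checking.

Choose which vessels qualify, then have one person mark junctions on raw stump and regrowth regions at every time point. Enlarge the corresponding overlays, flag loops inside veins and repeated markers, and divide automated by manual counts. If errors are frequent or the ratio drifts over time, hand-count or retrain before plotting.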